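Light scattering is used to find additives that protect proteins from freezing. But a low dose can steady the signal after thawing simply by stopping existing clumps from growing, while leaving almost no protein in solution.

A nerve membrane stain can be equally reassuring. In ageing flies that fly poorly, it often shows branches holding their length or extending while their synapses deteriorate. Both measurements can look healthy without the thing that matters being preserved.

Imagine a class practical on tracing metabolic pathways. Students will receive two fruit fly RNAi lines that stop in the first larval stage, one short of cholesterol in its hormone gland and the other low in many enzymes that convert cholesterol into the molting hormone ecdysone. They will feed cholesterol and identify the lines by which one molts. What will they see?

They too will be watching something that can improve without full recovery. One molt is their steady signal or long branch, and growing up is what matters. Expect both lines to molt, the enzyme-poor one probably by using its remaining capacity. Students could label both as short of cholesterol.

Reaching the second stage does not reveal where the fault lies. Have them feed successive precursors, then compare third-stage fractions with an ecdysone-fed group on day 5 at 25°C. The supply line should develop normally on cholesterol. The other should stall small on cholesterol and do gradually better on later compounds, without the sudden leap that marks one limiting step.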